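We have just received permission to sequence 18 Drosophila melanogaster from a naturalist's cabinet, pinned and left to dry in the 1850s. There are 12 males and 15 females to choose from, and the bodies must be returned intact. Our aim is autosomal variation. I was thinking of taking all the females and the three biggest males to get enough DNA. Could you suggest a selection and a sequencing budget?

Take all twelve males and six females. Even at 1 mg, a male can yield a good genome after this long. Preservation appears more important than bulk, and females tend to give the weaker libraries, perhaps because they dry slowly and decay further.

At this age, allow for half the females and a tenth of the males being weak. Your selection predicts 15 × 0.5 + 3 × 0.1, or about eight. Mine predicts 6 × 0.5 + 12 × 0.1, or about four. Hold most of your contingency for the females.

Soak each whole fly in lysis buffer with proteinase K for two hours at 56°C, without shaking. Order paired 50 bp reads, since inserts will be around that length.

Reports from other labs vary, so verify the pattern in your cabinet with a small initial run. Compare the sexes on insert length, mapped fraction and duplication, then adjust the budget.

Finally, add reads to genomes below 10× depth or 80% breadth if unique molecules remain. For any that stay weak, call the most frequent base and count one allele.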